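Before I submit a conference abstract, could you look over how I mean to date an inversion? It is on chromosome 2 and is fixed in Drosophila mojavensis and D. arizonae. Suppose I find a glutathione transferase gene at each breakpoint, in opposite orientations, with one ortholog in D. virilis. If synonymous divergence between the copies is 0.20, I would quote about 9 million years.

The usual calculation equates the copies' age with the inversion's, but in these flies an inversion can split an older pair and so appear too ancient. One copy in D. virilis cannot order the events. Although the age gap rests on synonymous changes in a single gene pair, you should start from the carriers. Look up their common ancestor and their split from the closest species lacking the inversion. Quote that interval in the abstract, using 9 million years as a working estimate only if it fits, and as a separate duplication age if it is clearly older.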